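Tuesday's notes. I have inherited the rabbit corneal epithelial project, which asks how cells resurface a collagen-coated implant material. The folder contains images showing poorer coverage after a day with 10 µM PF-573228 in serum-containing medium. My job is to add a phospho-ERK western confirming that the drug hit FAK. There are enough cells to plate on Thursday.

What would I conclude from a darker band? I might blame the drug, yet in Caco-2 it can reduce FAK phosphorylation and migration while driving phospho-ERK above baseline, within an hour and still at 24 hours. Elsewhere the signal drops or holds steady, so I must determine what rabbit cornea does.

I'll let FAK-pY397 decide whether inhibition worked. I'll collect at 1 and 24 hours, probe both kinases, and express phospho/total relative to vehicle from the same harvest, using two-sided tests. Any rise needs a dose series and an unrelated inhibitor before I suggest feedback.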